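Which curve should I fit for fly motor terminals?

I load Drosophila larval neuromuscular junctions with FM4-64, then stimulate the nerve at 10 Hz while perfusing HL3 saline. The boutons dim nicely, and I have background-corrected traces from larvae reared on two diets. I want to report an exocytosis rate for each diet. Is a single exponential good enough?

First establish that a fusion actually empties a vesicle of dye. FM4-64 is slow to leave lipid, and HL3 flow cannot sweep away molecules that are still bound. Whatever is internalized again stays bright. Roughly, measured rate = fusion rate × fraction of dye released, so a diet that changes retrieval could seem to change exocytosis.

Add the scavenger Advasep-7 or Captisol, trying about 1 mM, and leave it in the perfusate during washing, baseline, and the entire nerve stimulation. Using it just for rinsing only improves background.

The support for this comes from hippocampal cultures, and findings elsewhere are not uniform. Test your larvae on both diets under three conditions: FM4-64 in plain HL3, FM4-64 with scavenger, and the faster-dissociating FM2-10 with scavenger. The last two should match. If FM2-10 leads, improve clearance before interpreting anything.

Then subtract the fluorescence left after exhaustive stimulation and calculate −(dF/dt)/F in successive windows. Use one exponential if that stays level, and otherwise report the windows. Don't pool these recordings with your earlier ones.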